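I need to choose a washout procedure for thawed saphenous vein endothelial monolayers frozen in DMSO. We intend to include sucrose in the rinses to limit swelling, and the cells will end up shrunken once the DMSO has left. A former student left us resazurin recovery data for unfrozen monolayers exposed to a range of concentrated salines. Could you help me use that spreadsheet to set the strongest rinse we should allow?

Recovery after hypertonic exposure can reflect the solute as well as the volume reached. In attached endothelial cells, sucrose may cause greater loss than NaCl at an identical nominal osmolality, so the saline spreadsheet could approve a damaging rinse.

Before fixing the recipe, repeat the salt series with a sucrose series alongside it. Running both shows whether the limit is shared, which sugar alone cannot tell you. Use a common buffer containing calcium and magnesium, and match the osmolalities by osmometry. Read resazurin first, give a 15-minute exposure, return to isotonic buffer and read again after a day in culture. Divide each well's signal ratio by the ratio for isotonic controls given the same rinses.

Find where the more damaging solute begins to reduce recovery. Keep the rinse's total nonpermeating osmolality, counting buffer salts as well as sucrose, below that point, since this sets the volume once DMSO has left.

Not every laboratory finds sucrose worse, so verify the order in your vein cells. Determine their swelling limit separately, then try the complete washout on thawed monolayers with your actual timings.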